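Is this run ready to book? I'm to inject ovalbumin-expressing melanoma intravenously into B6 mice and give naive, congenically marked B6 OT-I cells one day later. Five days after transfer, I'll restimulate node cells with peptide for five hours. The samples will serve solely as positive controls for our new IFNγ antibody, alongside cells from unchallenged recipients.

Losing the donor cells among host cells is the obvious worry, but the congenic marker identifies them.

I do notice that I'm measuring right after a disturbance, which misleads when the result is taken to represent the settled system. Day 1 transfers make good effectors, probably through an injection artifact, whereas small established nodules, even stable ones with tumor-free nodes, can activate CD8 cells that mostly never make IFNγ.

But I'm claiming nothing about tumors. I need IFNγ-positive cells, whatever induces them, and day 1 suits that purpose. I'll book the run unchanged. Since reports on this timing pattern differ between labs, I'll check in the planned samples that donor cells stain clearly above the unchallenged background.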